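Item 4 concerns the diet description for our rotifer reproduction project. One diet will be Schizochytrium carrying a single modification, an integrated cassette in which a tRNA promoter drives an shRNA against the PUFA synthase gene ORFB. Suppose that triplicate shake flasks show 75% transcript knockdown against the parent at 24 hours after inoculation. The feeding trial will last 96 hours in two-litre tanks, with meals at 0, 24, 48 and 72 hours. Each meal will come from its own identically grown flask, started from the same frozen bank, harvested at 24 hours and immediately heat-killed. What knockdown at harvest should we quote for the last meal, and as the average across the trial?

The relevant interval is the time each culture spends growing before harvest. Although the trial lasts 96 hours, the flask supplying the 72-hour meal is inoculated at hour 48 and is only 24 hours old when collected. The same holds for the other three meals, so all four match the age of the measured triplicates.

Loss of knockdown through cassette silencing or overgrowth by weakly expressing cells would require generations to accumulate. At a doubling time of roughly three to six hours, each flask passes through about four to eight generations. A continuously propagated culture would have undergone about four times as many by the last meal, but restarting from the same frozen bank resets the count. Any loss within the first day is already included in the measured 75%, and three additional days of frozen storage should contribute essentially nothing.

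Nutrient depletion could alter both tRNA promoter activity and ORFB expression, changing the ratio of hairpin to target. Identically grown flasks, however, reach the same nutritional state at harvest, so this produces no trend across meals. Immediate heat-killing then prevents growth or transcript recovery in the tanks. Subsequent RNA decay, tank volume and grazing rate cannot affect a quantity defined at harvest.

Each meal is therefore expected to contain 25% of the parental ORFB transcript level when collected. The mean knockdown is (75 + 75 + 75 + 75)/4, or 75%, and unequal meal sizes would leave it unchanged. Ordinary variation between flasks adds scatter without a preferred direction.

Quote approximately 75% ORFB transcript knockdown at harvest, relative to the parent, for both the last meal and the trial average. This is an expected value based on the triplicate 24-hour flasks, and it can be carried over with high confidence.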